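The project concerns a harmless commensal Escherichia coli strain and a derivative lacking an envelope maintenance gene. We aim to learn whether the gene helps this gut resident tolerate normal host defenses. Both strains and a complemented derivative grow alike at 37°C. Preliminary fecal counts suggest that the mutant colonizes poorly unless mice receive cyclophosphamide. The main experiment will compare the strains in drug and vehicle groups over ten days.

We will attribute rescue to host defenses only after testing growth across mouse body temperatures and comparing groups at matched temperatures. Equal growth at 37°C does not exclude failure at 38°C, which healthy mice approach during their active phase. Because cyclophosphamide can cool them by roughly 1°C, it could favor the mutant without acting through immunity.

**Culture measurements.** All three strains will be assayed by liquid growth and agar dilution spotting at 36, 38 and 39°C alongside their usual 37°C. A calibrated probe will confirm medium-filled inner and outer wells to ±0.2°C. The endpoint will be mutant growth rate divided by parent growth rate, from at least three independent runs. Any decline will be resolved at 0.5°C intervals and must be corrected by complementation.

**Animal temperatures.** Telemetry will cover light and dark phases in both groups from baseline to day ten. We will flag confounding if relative growth is poorer over the vehicle range than over the treated range. If relative growth and viability are flat throughout, we will consider cooling unlikely.

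**Colonization.** Each group's deficit will equal mean log10 parent count per gram minus mean log10 mutant count per gram. We will report the strain-by-treatment interaction without assigning it a mechanism, since cooling and immunosuppression both predict one.

**Deciding comparison.** An additional treated group will be warmed to track control core temperatures, including the nightly peak. A restored deficit will support a thermal cause. Persistent rescue will support immunity or another drug effect, and partial restoration will suggest that both contribute.

**Limits.** Cyclophosphamide also alters the gut lining and microbiota, so a specifically immune claim will require targeted depletion with confirmed efficacy and unchanged temperature. The cooling hypothesis comes from limited, indirect evidence in fungal lung infection. Our own measurements will determine whether it applies to this bacterium.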